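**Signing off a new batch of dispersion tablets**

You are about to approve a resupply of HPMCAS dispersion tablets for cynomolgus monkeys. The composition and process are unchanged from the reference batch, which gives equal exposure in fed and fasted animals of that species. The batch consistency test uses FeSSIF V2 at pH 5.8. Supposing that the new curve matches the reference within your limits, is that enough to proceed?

Yes, it is. A lone pH 5.8 result is a problem when it is used to predict how an enteric dispersion will perform with food, since release can fall away in the more acidic part of the fed monkey's reported intestinal range.

Here, dosing in the target species has already answered the food question for this formulation. The release test only has to show that the new batch is consistent with the reference, and the matching curve does so. Record the result and approve the batch under your usual procedure.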